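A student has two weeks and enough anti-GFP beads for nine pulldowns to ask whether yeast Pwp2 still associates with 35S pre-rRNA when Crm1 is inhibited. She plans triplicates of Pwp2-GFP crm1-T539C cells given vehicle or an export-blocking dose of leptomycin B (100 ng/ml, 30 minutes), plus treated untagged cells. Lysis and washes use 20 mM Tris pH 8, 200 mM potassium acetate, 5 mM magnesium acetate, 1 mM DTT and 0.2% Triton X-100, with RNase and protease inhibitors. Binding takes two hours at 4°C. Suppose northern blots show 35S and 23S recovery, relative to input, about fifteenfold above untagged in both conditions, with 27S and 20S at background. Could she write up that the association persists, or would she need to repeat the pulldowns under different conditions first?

The northern signal tells us that 35S was on the beads at the end of the pulldown, so we need to consider how it could get there without being associated with Pwp2 in treated cells. Sticking to the beads would show in the untagged control, and we are fifteenfold above that. General RNA binding by the tagged protein, or recovery of bulk nucleolar material, should bring down 27S too. Instead we see 35S and 23S without 27S or 20S, as expected for an early small-subunit assembly factor.

Could the drug's effect wear off during two hours in buffer without it? Leptomycin B attaches covalently to the cysteine that T539C supplies, so dilution should not restore Crm1, and a cold detergent lysate cannot resume nuclear export anyway. An ineffective treatment would also give matching results, but she is using a sensitized strain at an export-blocking dose.

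Could Pwp2 have left the RNA in the cells and rebound after lysis? Without crosslinking we cannot formally exclude that. However, Pwp2 joins as part of the UtpB complex during ordered assembly on the nascent transcript. We would need that to recur in cold, dilute extract efficiently enough to match the vehicle sample, and nothing here points that way. The buffer, with magnesium and moderate acetate, is well suited to preserving existing particles. Nor are we likely to be seeing only particles left over from before treatment, since 35S normally turns over within minutes or less, and even stalled particles containing Pwp2 would represent continued association.

Finally, Crm1 inhibition could raise the amount of 35S, letting a larger pool mask weaker binding. Expressing recovery relative to input already accounts for that.

We can therefore be fairly confident in the straightforward reading, and she does not need to repeat the pulldowns. She can write that Pwp2 remains associated with 35S pre-rRNA, as measured by co-purification, after 30 minutes of Crm1 inhibition.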